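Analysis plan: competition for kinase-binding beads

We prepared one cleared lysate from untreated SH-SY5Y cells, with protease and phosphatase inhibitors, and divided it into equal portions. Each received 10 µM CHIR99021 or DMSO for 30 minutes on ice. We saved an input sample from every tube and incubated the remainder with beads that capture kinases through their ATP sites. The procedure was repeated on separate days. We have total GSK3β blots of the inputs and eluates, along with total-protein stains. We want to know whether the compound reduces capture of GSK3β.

The analysis will require matching total GSK3β in the drug and DMSO inputs.

That requirement would be unsafe if living cultures had been dosed. CHIR99021 can lower the amount of GSK3β as well as inhibit it, as happens in SH-SY5Y cells at 10 µM for 24 hours. Demanding equal bands can then exclude properly treated samples, and the smaller denominator can raise a phospho-Ser9/total ratio with no gain in phosphorylated protein.

Here, the compound was added after lysis, to cold portions of a single protected extract. Every tube began with the same amount of kinase, and no living cells remained to adjust it. The usual input check therefore applies.

1. Measure each band with local background subtracted, using exposures within the linear range of detection.

2. Inspect the total-protein stain of the input lanes for uneven loading or transfer.

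3. Compare input GSK3β between paired tubes. The bands should agree within the variation seen when one sample is loaded repeatedly. Rerun any mismatched pair. If the mismatch persists, investigate pipetting, precipitation or degradation, and repeat that preparation.

4. Calculate recovery for each tube as (eluate signal/fraction of eluate loaded) divided by (input signal/fraction of starting material loaded).

5. Calculate relative capture as recovery with CHIR99021 divided by recovery with DMSO. Percent competition is 100 × (1 − relative capture).

6. Report the value from each independently prepared lysate, together with the mean and spread. Repeated lanes from one tube count as technical replicates.

A weaker eluate band with matching inputs will be read as reduced capture, consistent with the compound occupying the ATP site. No allowance will be made for a drug-induced fall in input GSK3β. We will not require a rise in β-catenin either, since its accumulation depends on cells continuing to make protein.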